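When dye disappears from a bacterial culture, where has it gone? The Congo red assay assumes that it has stuck to polysaccharide and been spun down with the cells. But gentamicin, added to maintain plasmids, can make the dye insoluble, and the calculation reports this as polysaccharide too.

Likewise, sulfur on a thin chitosan coating is taken to show how much of a thiol reagent has been coupled to it. With excess reagent, much of the sulfur is actually on the gold support. Each method adds up several contributions and awards them all to one.

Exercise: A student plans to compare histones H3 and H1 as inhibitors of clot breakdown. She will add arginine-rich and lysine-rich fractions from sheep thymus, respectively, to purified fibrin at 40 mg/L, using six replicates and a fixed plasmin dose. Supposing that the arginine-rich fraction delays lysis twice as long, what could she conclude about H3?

Solution: Her dose describes a whole fraction, while her conclusion concerns one protein. The 40 mg/L matches the total dye lost or sulfur detected, and any accompanying histones match the insoluble dye or the sulfur on gold. She risks overstating the H3 added and attributing another protein's activity to it.

The equivalent calf product, type VIII-S, contains mainly H4 and H2 variants and cannot stand in for H3. The sheep fraction is therefore suspect, though its composition must be measured. She should examine both lots by tryptic LC-MS/MS, backed by a 15% gel or quantitative immunoblot, since fiber thickness and turbidity cannot identify them. For now, she could say only that this lot, at 40 mg/L, delays lysis more. If it proves mixed, she should report it as mixed core histones and test recombinant H3 separately.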